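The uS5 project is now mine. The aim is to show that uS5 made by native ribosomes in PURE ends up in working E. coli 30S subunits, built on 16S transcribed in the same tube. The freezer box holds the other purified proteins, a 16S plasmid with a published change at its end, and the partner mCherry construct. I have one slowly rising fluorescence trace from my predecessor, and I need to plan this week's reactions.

Repeating that trace won't establish assembly unless native ribosomes ignore mCherry. That is the only isolation I need, since new subunits may translate uS5 too.

Published orthogonal Shine–Dalgarno (SD) sequences behave inconsistently across labs, leaking undetectably or up to roughly 10%. So I'll start with native ribosomes only, calculating leak as our mCherry's output over that of normal-SD mCherry.

If ours is silent, I'll keep it. Otherwise, I can try the complement of the standard strong SD with a complemented anti-SD and purified bS1. Background near 2% is possible, but I'll remeasure before trusting it.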